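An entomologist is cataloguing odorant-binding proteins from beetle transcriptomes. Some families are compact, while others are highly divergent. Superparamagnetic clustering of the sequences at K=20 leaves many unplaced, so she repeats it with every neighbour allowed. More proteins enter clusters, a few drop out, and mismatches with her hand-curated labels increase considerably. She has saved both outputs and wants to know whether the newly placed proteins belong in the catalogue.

**1. Does the increase show that the new placements are poor?**

No. Raising K gives established clusters extra links as well, probably weakening the separation between families. Previously placed proteins can contribute most of the increase even when newcomers are usually right.

**2. How can she find out?**

She should count wrong and missing labels separately for proteins shared between runs, gained and lost. The total change equals the change among shared proteins, plus errors among those gained, minus former errors among those lost. Evidence on the usual proportions is thin, so she needs her own breakdown.

**3. How can she add proteins without spoiling earlier placements?**

She should begin at K=2, scan temperature, and freeze each cluster that melts without splitting into two or more subclusters of at least three proteins. Each is replaced by its member with the smallest summed distance to the others. She then clusters those representatives with the unplaced proteins at K=6, repeating at 20, 64 and all neighbours. Earliest assignments stand, including mistaken ones, so she checks accuracy after every round and stops when additions become unreliable.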